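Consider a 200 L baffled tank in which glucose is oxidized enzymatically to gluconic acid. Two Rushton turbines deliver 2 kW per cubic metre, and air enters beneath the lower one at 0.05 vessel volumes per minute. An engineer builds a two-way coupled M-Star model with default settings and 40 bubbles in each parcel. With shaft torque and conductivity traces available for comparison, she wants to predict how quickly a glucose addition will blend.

The first question is what moves the liquid. Where bubbles do, M-Star's default scaling of parcel force by the square root of bubble count can roughly halve circulation with little sign in kLa, and a third-law coupling exponent of 1 is needed to reproduce individual tracking. In this tank, the turbines supply over a hundred times the power of the rising air, so the bubble force has little bearing on blending. The engineer can keep her settings, check the torque, simulate a tracer pulse and compare its blending time with the conductivity traces.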